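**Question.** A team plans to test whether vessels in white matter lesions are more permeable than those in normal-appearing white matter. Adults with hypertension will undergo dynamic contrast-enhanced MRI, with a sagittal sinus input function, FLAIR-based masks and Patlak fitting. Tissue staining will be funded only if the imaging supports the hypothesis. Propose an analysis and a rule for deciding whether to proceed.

**Model answer.** The decision concerns a property of each unit of barrier, but the measurement sums over all the barrier in a sample. Such sums confuse quality with quantity. Correcting for quantity helps only as far as the correction tracks the true area.

Here the sum is the Patlak slope, PS, roughly permeability multiplied by vessel surface. The available correction is the intercept, plasma volume (vp). Extra surface could raise PS and trigger funding falsely. Conversely, lesions with fewer, wider vessels hold more plasma per unit surface, so adjustment could remove a real permeability increase and cancel worthwhile work.

The rule therefore cannot rest on either analysis alone. The team should extract PS and vp from region-averaged curves and establish which way vp differs, since findings vary between laboratories. After plotting PS against vp to check overlap, linearity and similar slopes, they should fit repeated-measures models with and without vp, reporting both contrasts, their confidence intervals and the vp effect. An increase that survives suggests higher permeability and justifies proceeding. One that vanishes does not exclude it, and should prompt a separate estimate of vessel surface before funding is refused.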